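A proteomics researcher would naturally assume that cleanly cut peptides mean a complete digestion. Yet protein aggregated on beads can give clean peptides overnight at room temperature while revealing fewer proteins than a short, heated method, possibly because much remains buried. Any measurement of released material can overlook what a reagent never reached.

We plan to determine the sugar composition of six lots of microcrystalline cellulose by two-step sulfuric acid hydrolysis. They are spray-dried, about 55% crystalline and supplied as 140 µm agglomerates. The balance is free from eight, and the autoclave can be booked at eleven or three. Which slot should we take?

The booking fixes how long the reagent has to enter a packed solid, and too little time leaves the centre unmeasured. With agglomerates in place of aggregates and acid in place of enzyme, clean chromatograms could conceal low glucan and an exaggerated hemicellulose share.

Take the later slot. Whatever their crystallinity suggests, some coarse grades need more than the usual hour, probably for acid to penetrate. Limited evidence favours milling and longer swelling, which raise glucose without noticeably lowering xylose or mannose.

1. Ball-mill and dry the lots beforehand.
2. By half past ten, wet triplicate 5 mg portions with 50 µL of 72% acid.
3. Leave them for four hours at room temperature, add 1.45 mL of water, and autoclave.
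4. Record recovery against dry mass, allowing that 6–7% may stay unexplained.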